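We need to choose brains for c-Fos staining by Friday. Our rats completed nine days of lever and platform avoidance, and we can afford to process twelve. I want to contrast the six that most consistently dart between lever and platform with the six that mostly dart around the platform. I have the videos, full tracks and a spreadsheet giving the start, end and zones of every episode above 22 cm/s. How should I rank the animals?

Rebuild the zone labels before ranking anyone. Each spreadsheet row covers only the time above 22 cm/s. A rat that eases away from the lever and sprints the last few centimeters gets a platform label despite crossing the chamber. You could end up staining two sets of rats that take the same route and merely accelerate at different points.

1. Merge episodes separated by less than 0.8 s. Calculate counts, speeds and durations from these unextended darts.

2. Cut a longer path for every dart, beginning 1 s before it and ending 1 s after it. This is the change most likely to alter your selection. Draw the lead-in, dart and follow-through in separate colors.

3. Assign platform, lever, both or neither to the short and long versions alike. A platform label can include neutral floor. Save the visit order if you want to interpret staining in terms of seeking safety.

4. Test the margin, since there is little evidence for any particular length. Find where speed around darts returns to baseline, watch sample videos, and rerun at half and twice your chosen value. Mark paths that overlap a shock or another dart.

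5. Compare the long paths with dart-free stretches of equal length from the same rat, cue period and starting zone. This shows how often that much time would include both zones anyway.

6. Fit a multilevel multinomial model to each version: log[P(category)/P(neither)] = day + rat-specific intercept and day slope. If you have treatment groups, use group × day, and check that all rats had the same apparatus dimensions.

7. Rank rats on their predicted final-day probabilities of “both” and “platform” from the long paths. Favor animals whose positions hold across margins, and report the short-version ranking alongside.

If hardly any rats remain mainly platform-only, revise the contrast before using the tissue, because the two behavioral types may not exist in your cohort.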